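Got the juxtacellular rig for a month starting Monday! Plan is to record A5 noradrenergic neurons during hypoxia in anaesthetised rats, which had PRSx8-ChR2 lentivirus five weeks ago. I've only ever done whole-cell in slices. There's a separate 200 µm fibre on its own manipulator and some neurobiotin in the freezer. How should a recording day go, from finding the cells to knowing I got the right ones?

Find A5 using the facial nucleus, identify cells with light, run hypoxia, and label last, since labelling is when you most often lose them. Spend the first couple of days practising on spare rats.

1. Pull pipettes of about 15 to 25 megohms, filled with 1.5 to 2% neurobiotin in 0.5 M sodium acetate. Measure the fibre output, starting around 5 to 10 mW of blue light.
2. Use your approved anaesthetic, commonly urethane, avoiding alpha-2 agonists such as xylazine, which suppress these cells. Monitor arterial pressure and end-tidal CO2, and hold temperature at 37°C.
3. Map the facial nucleus by its antidromic field while stimulating the facial nerve. A5 lies around and rostral to its rostral pole, lateral to the superior olive. Without a stimulator, use the injection coordinates. Angle the fibre to finish about 0.5 mm from the target, rehearsing the geometry on the bench.
4. Advance in 2 to 3 µm steps in bridge mode, without seeking a seal. Look for broad spikes at roughly 0.5 to 4 Hz, flashing for 10 ms at 1 Hz to reveal silent cells.
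5. Give 50 to 100 pulses, looking for reliable spikes with consistent latency and a matching spontaneous waveform. Try longer pulses before rejecting a cell.
6. Record a few minutes of baseline, give 8 to 10% oxygen for 30 to 60 seconds, and repeat after full recovery. Watch spike height, since pressure swings move the brain.
7. Apply positive pulses, 200 ms on and 200 ms off, rising from 1 nA until firing entrains, usually below 10 nA. Ease back and maintain this for one to five minutes. Stop and retract if spikes broaden.
8. Wait about 30 minutes, perfuse, and stain for neurobiotin, TH and the viral reporter.

A triple-labelled cell in A5 is your confirmation. TH matters because PRSx8 also drives expression in nearby Phox2b neurons, including retrotrapezoid cells. Label only one cell per side so the match is unambiguous, and process the first brain immediately to check expression and targeting.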